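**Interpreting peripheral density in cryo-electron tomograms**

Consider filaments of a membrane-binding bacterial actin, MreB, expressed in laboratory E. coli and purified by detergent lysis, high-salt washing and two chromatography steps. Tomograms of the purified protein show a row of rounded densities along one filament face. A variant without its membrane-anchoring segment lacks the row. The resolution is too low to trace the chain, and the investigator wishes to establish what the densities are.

A deletion removes both a segment and its cargo. Membrane anchors can apparently retain host lipid throughout purification, and lipid attached to a periodic polymer is itself periodic. Neither the spacing nor the deletion therefore identifies the density as protein. Images alone are also weak evidence for lipid, so each construct must be analyzed chemically.

Extract both preparations and a buffer blank with chloroform and methanol. Use thin-layer chromatography to seek phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and residual detergent. Next, assay phosphorus in the washed organic phase, which excludes the nucleotide bound to MreB. Determine recovery with a lipid spike and sensitivity with standards, and express the load as moles of phospholipid per mole of protein. Identically purified constructs may carry different loads.

Where lipid is found, wash immobilized protein with a dialyzable detergent such as CHAPS. Remove it, verify lipid loss and filament integrity, and collect new tomograms. Density that disappears and returns with added lipid is very probably lipid. Density of constant, segment-sized volume in preparations that test negative is more plausibly protein.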